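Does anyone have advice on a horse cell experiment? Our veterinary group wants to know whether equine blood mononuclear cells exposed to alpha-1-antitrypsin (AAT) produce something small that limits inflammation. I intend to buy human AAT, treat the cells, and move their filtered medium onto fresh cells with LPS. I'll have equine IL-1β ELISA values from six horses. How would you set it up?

Lower readings in this assay arise when incubating AAT with cells yields a small inhibitor that crosses the filter. With healthy human cells, that happens with native Zemaira, but not detectably with Prolastin, recombinant AAT, affinity-purified AAT or oxidized Zemaira. Horses need checking, but buying on price could leave you blaming the species for an inactive reagent.

Exchange native Zemaira into PBS and shield it from oxidants. Use 4 mg/ml for 30 minutes in serum-free RPMI, then remove the directly inhibitory protein with a 3 kDa filter. Stimulate fresh cells in the filtrate with 1 µg/ml LPS for six hours. Look for a consistent drop, beyond replicate noise, against each horse's PBS-treated-cell filtrate. AAT incubated without cells should give inactive filtrate, so fix carryover if it suppresses.

Zemaira's free Cys232 is the favored explanation, though other oxidation-sensitive features remain candidates. Even a thiol-rich alternative therefore needs testing beside it.

Start with Zemaira, and include healthy human cells so that you can confirm your lot works before judging the horses.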